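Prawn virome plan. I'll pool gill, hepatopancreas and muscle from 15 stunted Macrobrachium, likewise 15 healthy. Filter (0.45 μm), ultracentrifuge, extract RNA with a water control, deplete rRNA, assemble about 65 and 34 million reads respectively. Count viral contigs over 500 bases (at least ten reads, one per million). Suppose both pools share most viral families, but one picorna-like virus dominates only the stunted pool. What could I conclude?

Sequencing samples RNA roughly in proportion to its share of the extract, so depth determines which rare viruses are detected and has little effect on abundant ones. One read per million means about 65 reads in the stunted library and 34 in the healthy one, both above the ten-read floor.

Could the smaller library create the difference? It might fail to assemble a few marginal contigs, but a virus making up even 1% of it would give roughly 340,000 reads. A twofold depth gap cannot hide a dominant virus, so the contrast stands when expressed as reads per million.

I could conclude that the pools have broadly similar detectable viral families, and that one picorna-like virus is at much higher relative abundance in the stunted pool. Provided it is absent from the water control, it is a candidate associated with stunting in this sample. One pool per group does not show how many prawns carry it or whether it causes stunting. RT-qPCR on individual animals is the next step for prevalence and load.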